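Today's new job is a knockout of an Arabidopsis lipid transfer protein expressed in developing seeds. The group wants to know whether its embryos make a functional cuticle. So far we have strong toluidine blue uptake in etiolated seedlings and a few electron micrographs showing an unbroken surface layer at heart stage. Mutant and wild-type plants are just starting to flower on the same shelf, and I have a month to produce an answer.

Neither result answers the question. The seedlings could have become permeable after germination, and a layer that looks unbroken can still leak. I need to put the dye on the embryos themselves.

Their age is my main concern. At heart stage, wild type would stain too, because permeability only starts dropping around mid torpedo and continues dropping afterwards. I want full-sized embryos that have not begun drying. I'll mark flowers daily, locate that window by staining successive wild-type ages, and harvest both genotypes together. If the knockout lags, I must let it reach the same stage.

After dissection with fine forceps, I'll discard anything nicked and move the rest in baskets. They get sixty seconds in 0.05% (w/v) toluidine blue plus 0.4% (v/v) Tween 20 and five generous washes in tap water.

I'll score many against undyed controls, keeping misshapen ones apart, since a real defect might show in only about half. Blue wild type means rechecking age and handling. If both genotypes stay pale, I'll report that the barrier probably fails later.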